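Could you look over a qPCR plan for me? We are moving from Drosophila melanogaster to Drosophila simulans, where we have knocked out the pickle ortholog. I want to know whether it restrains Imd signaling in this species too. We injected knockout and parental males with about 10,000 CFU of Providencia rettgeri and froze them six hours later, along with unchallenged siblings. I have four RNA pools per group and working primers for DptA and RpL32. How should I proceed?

A transcript can report that Imd is on without reporting that it is overactive. In D. melanogaster at your dose and time, Diptericins can entirely miss the loss of Pickle or Pirk, whereas Attacin D (AttD) rises above infected wild type. Results are mixed between labs, so treat AttD as a candidate to verify in your species.

1. Validate AttD primers, and keep DptA only to confirm induction.
2. Subtract the RpL32 Ct from each target Ct, then subtract the infected parental mean of that difference. Report 2^(−ΔΔCt) for all groups, including unchallenged flies.
3. If possible, infect pirk-deficient flies too. A transcript that fails to exceed the parental level there cannot support a negative conclusion.
4. Test Relish-deficient and spätzle-deficient flies, and favor transcripts whose induction vanishes in the former but survives in the latter.
5. Confirm any increase by rescue.

Step 4 matters because Pickle represses transcription driven by Relish alone, so shared Toll input can conceal its loss. A gene's inputs change with the stimulus, so repeat that step if you switch bacteria.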